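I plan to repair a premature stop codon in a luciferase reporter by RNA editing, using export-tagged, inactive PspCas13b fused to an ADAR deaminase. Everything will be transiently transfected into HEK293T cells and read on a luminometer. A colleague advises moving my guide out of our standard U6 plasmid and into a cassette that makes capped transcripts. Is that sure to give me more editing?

Yes, in this setting it works. Left under U6, your guide will give roughly a third of the reporter editing that a U1 cassette supports, probably because U6 guides mostly stay nuclear while your editor is cytosolic.

Take about 400 bp of human U1 promoter and make the first transcribed base adenosine. Put your spacer and direct repeat in place of the snRNA body, removing stem-loop 4 and the Sm site. Preserve the native downstream region and 3′ box. Leave the editor as it is, and reclone the guide.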